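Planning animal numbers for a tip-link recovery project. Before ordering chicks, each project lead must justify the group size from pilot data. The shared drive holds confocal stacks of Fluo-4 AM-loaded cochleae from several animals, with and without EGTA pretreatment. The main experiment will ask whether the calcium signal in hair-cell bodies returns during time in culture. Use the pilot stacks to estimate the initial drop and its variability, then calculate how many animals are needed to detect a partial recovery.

1. Reslice the pilot stacks along the cells' long axes and check soma exposure. Settings chosen for bundles can saturate cell bodies and conceal differences.

2. Draw intensity profiles from bundle to base in several cells per group. Note where the apical puncta end. They appear to be dye trapped in organelles, and they stay bright after tip links break, even after 15 minutes of loading at room temperature.

3. Measure only from halfway down the soma to just inside the basal pole. If puncta extend further, lower the upper boundary equally for all groups. This choice matters most, because a whole-cell outline with trapped fraction f shrinks the apparent drop by a factor of 1 − f. Halving the effect at the same scatter quadruples the calculated number of animals, and an apical box may show no effect at all.

4. Exclude intensely bright, extruding cells and cells with splayed bundles. Use morphology, since injury and EGTA both dim bundles. Keep bundle scores separate.

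5. Divide each box's mean intensity by the matched control mean, then average within each animal. Cells from one chick are not independent replicates.

6. Check the drop. In hatchling chick tissue in 0.5 mM calcium, expect to lose about half the basal fluorescence. If bundles dim while somata barely change, inspect the boxes for puncta before continuing.

7. Choose the smallest recovery worth detecting, d, in normalized units. Recovering half of a drop of 0.5 would give d = 0.25. With s as the standard deviation between animals, use n ≈ 16s²/d² per group for 80% power at a two-sided 5% level. Confirm small answers with a t-based calculation, because this shortcut underestimates them.

8. Repeat the profiles on cultured tissue before fixing the boundaries for the main experiment. The extent of the puncta may differ, and trapping is inferred only from their appearance and lack of response.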